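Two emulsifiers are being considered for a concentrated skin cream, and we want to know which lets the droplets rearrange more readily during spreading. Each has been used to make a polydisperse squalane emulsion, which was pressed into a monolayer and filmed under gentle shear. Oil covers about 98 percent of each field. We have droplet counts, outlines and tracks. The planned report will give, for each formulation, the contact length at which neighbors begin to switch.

Switching lengths will be read from the films. It is tempting to calculate them from ℓ = 2.0√((1−φ)/ρ), where φ is packing fraction, ρ is droplets per area and ℓ separates the centers of two touching water junctions. That could be too small by about half, because crowded droplets can suddenly lose a contact that still has a junction's width of flat interface.

For each emulsifier, we will plot flat length, junction width and center separation against time for many switches. The point where gradual shortening turns into rapid collapse will be our threshold. We will measure φ at the droplet equators in every film and compare formulations at matched packing. Early collapse will not be labeled stickiness, since it also occurs without adhesion.

The one-width estimate is rough and may not transfer to these materials, so we will check it with faster filming and slower shear. Matching vertex simulations to measured yielding would provide another test above roughly φ = 0.995, but our creams are too wet for that to be reliable.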